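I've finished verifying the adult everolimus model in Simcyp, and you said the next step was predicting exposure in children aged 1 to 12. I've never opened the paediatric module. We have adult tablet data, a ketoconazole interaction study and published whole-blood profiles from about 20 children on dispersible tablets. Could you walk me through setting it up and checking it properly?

Keep the verified compound file fixed, switch to the paediatric population and reproduce the published study before predicting anything new. The module scales organ sizes, blood flows, binding proteins and enzymes for you, provided clearance is entered as enzyme kinetics. If yours is a lumped oral clearance, convert it to CYP3A4 intrinsic clearance with the retrograde calculator first.

Check that the adult model recovers both ketoconazole ratios, roughly 15-fold for AUC and 4-fold for Cmax. Without IV data, that is your best constraint on the split between gut and liver, which mature differently. Use adult relative bioavailability data for the dispersible tablet, which has a similar AUC but a somewhat lower peak.

Next, select Sim-Paediatric and run 10 trials of 20 children, matching the paper's ages, dose per square metre, meals and sampling times. Report whole-blood concentrations and use the patients' haematocrit, since everolimus partitions heavily into red cells. Check their co-medication carefully, because ciclosporin in transplant patients raises exposure two- to threefold, while enzyme-inducing antiseizure drugs lower it.

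Run both hepatic CYP3A4 ontogeny profiles (Salem and Upreti), entering the same intestinal curve in each. Otherwise you change two organs, because v20 pairs Salem with a maturing gut and Upreti with adult gut levels (check your version). Do this for maturing, flat and Upreti gut curves. The last can correct overprediction in young children, but won't suit every drug, so check it against your data, especially troughs.

Set your criteria beforehand. I'd aim for mean AUC, Cmax and trough within 1.5-fold, with about 90% of observations inside the 5th to 95th percentiles. Plot individual errors against age if you can, because a good average can hide opposing biases. If exposure is off but half-life is right, look at absorption and gut metabolism. If half-life is also wrong, look at clearance and blood partitioning. With only 20 children, change as little as possible, and treat any data you fit to as no longer independent verification.

Finally, simulate 200 children in each of the bands 1 to under 2, 2 to under 6 and 6 to 12 years, and compare steady-state troughs with your indication's target. Cross-check against allometry, and flag the youngest band as least certain, with starting doses to be adjusted by trough monitoring.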